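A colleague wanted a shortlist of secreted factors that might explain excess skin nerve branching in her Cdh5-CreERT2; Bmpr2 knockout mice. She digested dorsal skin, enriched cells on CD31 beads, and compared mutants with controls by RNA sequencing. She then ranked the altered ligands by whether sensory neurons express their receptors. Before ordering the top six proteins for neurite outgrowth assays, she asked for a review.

The order should wait, because the shortlist may come from the wrong cells. Cdh5-CreERT2 also acts in perineurial cells, which express VE-cadherin and wrap nerve bundles. Deleting a receptor there can disturb matrix and branching, although that remains to be tested for Bmpr2. The beads discarded these CD31-negative cells, so the ranking could only ever nominate signals from the retained fraction.

She should add a Cre reporter, confirm sheath labeling under her tamoxifen regimen, and profile all reporter-positive cells. Perineurium is recognizable by Krt19, Slc2a1, Itgb4 and Perp without Pecam1. If it normally expresses Bmpr2 and loses it, its altered genes, including matrix genes, belong among the candidates.

Choosing which population to pursue then takes another cross. Excess branching after Krt19-CreERT deletion would support the sheath, provided she compares labeled nerves with labeled controls, matches hair stages and finds normal follicles. That driver is too sparse for a negative to exclude it. An exclusively vascular shortlist becomes justified if an endothelial driver that demonstrably spares perineurium reproduces the phenotype.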